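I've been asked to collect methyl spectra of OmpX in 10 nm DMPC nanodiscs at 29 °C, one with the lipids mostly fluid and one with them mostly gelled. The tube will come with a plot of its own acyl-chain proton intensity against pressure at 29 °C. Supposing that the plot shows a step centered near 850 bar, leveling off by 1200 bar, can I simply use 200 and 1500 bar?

What matters is where my boundary comes from. OmpX raises the gelation pressure of discs like these by about 600 bar, so a value borrowed from pure DMPC or empty discs could have me calling a fluid sample gel. This plot, though, belongs to the very tube I'll be measuring, at the temperature I'll be using. Whatever the protein does to the transition is already in it, and my two pressures lie well to either side. I'll record the mostly fluid spectrum at 200 bar and the mostly gel spectrum at 1500 bar.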